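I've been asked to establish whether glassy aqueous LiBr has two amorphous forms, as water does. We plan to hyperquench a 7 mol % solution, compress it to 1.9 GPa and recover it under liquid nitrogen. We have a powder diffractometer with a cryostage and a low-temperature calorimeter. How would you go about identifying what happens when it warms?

You'll be watching a compacted glass expand, which it can do either by converting to another phase or by easing back within a single one. Both release heat and open up the structure, so resemblance to water in those respects won't identify the process.

Hyperquenched LiCl near 6 mol % can give a compression step, an exotherm near 140 K and nearly water's halo shift while apparently just relaxing, probably because its own softening temperature happens to lie there. I'd suspect that bromide could likewise hand you a false second form. That is only a suspicion, and even the chloride results differ among groups, so it needs testing.

Count glass transitions across a series running from pure water to concentrated LiBr. Pressure-anneal first, borrowing the chloride route: 175 K at 1.9 GPa, decompression at 140 K to 0.15 GPa, then a quench. Scan just past the first exotherm without crystallizing, anneal near 128 K for 30 minutes, cool and rescan. One large transition shared by both scans and the concentrated sample favours relaxation, but the rescan can't establish that by itself. Claim two forms if the dense glass has its own lower transition, and diffraction patterns taken about 2 K apart support a jump with coexisting halos.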